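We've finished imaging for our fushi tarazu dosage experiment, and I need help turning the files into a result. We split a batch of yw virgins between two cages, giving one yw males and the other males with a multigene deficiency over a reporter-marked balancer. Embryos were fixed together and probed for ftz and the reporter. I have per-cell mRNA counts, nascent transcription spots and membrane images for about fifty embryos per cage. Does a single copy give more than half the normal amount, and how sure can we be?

You can answer this with a straightforward ratio from the images you have. Deficiency experiments run into trouble when the one-copy embryos come from carrier mothers, whose eggs can raise zygotic expression and inflate the apparent compensation. Both of your cages were stocked from one batch of yw females, so that cannot account for a difference here.

1. Assign genotypes. In the deficiency cage, embryos without the reporter have one copy. Confirm that their nuclei show at most one ftz transcription site. Set the balancer carriers aside, and use the yw cage as the two-copy group.

2. Match the stages. Choose a narrow window of cycle 14 by membrane ingression, and apply it to both groups. The ftz pattern changes quickly enough for an age difference to resemble a dosage effect.

3. Reduce each embryo to one value. Average the counts per cell over the same stripes, with identical rules for detection and background subtraction. Cells within an embryo are not independent replicates.

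4. Calculate R by dividing the mean of the one-copy embryos by the mean of the two-copy embryos.

5. Express compensation as 2R − 1. This is zero when output simply halves and one when it is fully restored.

6. Estimate the uncertainty. Draw embryos with replacement within each group, recalculate R a few thousand times, and take the 2.5th and 97.5th percentiles. Apply the same conversion to both limits.

7. Read the interval. If it sits wholly above R = 0.5, a single copy gives more than half the normal amount. If it includes 0.5, you have not shown compensation, and the upper limit tells you how much remains plausible.

Report the ratio, its interval, the number of embryos retained and the parents of each cross. You don't need another collection unless the interval is too wide to be useful.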